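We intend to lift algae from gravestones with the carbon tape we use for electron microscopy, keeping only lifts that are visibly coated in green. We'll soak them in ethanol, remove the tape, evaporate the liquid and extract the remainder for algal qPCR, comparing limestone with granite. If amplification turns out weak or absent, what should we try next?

Most people would blame too little material, but a visibly green lift holds plenty of cells. I would examine the point where sample and carrier part company. If you extract only a wash, abundant starting material guarantees nothing, because it must both leave the carrier and come through in usable form.

Your ethanol residue could therefore make well-colonised stone look barren. This route can lose the entire signal from fungal spores on adhesive PCR film. The cause hasn't been found, so treat it as a lead to test with algae.

Try bead-beating the lift itself, but change the tape too. Carbon tape sheds clumps of adhesive when beaten and can give no signal, whereas Microseal 'B' stays intact and gives fungal yields similar to direct pipetting. Dry equal algal aliquots onto 3 × 1 cm pieces of it, fold them loosely, and beat in 800 µL of lysis buffer at 4.5 m/s for two sets of three 45-second cycles, icing after each set. Extract the same aliquots without film, and switch your sampling over if the copy numbers roughly agree.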